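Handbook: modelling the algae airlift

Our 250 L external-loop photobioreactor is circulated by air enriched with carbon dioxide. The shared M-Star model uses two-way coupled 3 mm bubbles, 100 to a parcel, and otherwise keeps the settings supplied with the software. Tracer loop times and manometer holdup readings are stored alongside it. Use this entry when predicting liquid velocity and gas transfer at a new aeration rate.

Bubbles alone drive this loop, and at the supplied settings each hundred may push like ten. Parcel force is N^n times single-bubble force, where N is the bubble count and n is the third-law coupling exponent, for which M-Star has used 0.5.

1. Check n in your version and set it to 1. Otherwise, expect to lose half the velocity or more. Smaller parcels are a poor cure, since even ten bubbles per parcel should cost about a third.
2. Lower N as far as computing time allows. Very large parcels save little extra time and increasingly bias kLa.
3. Run one case with individual bubbles, and compare time-averaged velocity, holdup and kLa one by one. A sluggish loop keeps its gas longer, so kLa can look right when the flow is wrong.
4. Look for surface instability and gas fractions above one. Full coupling can overload single cells, particularly if you enlarge the model to plant scale. If so, try n = 0.9, remembering that only N^(n−1) of the force is transmitted.
5. Test your chosen N and n against the tracer and manometer records, because even individual tracking can miss swarm effects.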